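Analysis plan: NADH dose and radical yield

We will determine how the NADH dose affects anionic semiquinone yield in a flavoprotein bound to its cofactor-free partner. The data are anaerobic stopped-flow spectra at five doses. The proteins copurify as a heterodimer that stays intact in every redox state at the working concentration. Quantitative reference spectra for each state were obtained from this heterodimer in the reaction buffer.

Yields will come from standard spectral fitting. Partner binding can hide radical when references from free protein are applied to a complex that absorbs less, which would warrant a mixing control and calibrated electron paramagnetic resonance. Our references already describe the bound protein, so that mismatch is absent. We will fit each spectrum as a sum of the heterodimer's redox states, NADH and any charge-transfer species, then check residuals and flavin conservation. For each dose, we will report endpoint semiquinone divided by total flavin, with uncertainty from replicates.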